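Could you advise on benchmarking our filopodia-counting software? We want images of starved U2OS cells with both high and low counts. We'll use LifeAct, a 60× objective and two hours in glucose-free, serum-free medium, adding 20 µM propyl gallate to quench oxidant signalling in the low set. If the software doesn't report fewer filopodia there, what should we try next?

Your reference set is labelled by what a reagent is supposed to remove, with no allowance for what it makes. Whenever the product of a quenching reaction is itself the stimulus, the treatment can work backwards.

Propyl gallate probably behaves as a superoxide dismutase here, making extracellular superoxide into H₂O₂, the real cue. Your "low" images would be the high ones, and you might retune software that was counting correctly.

Change the treatment before touching the code, because this dose boosts filopodia in starved U2OS cells. Make the low set by starving with 60 µg/mL catalase, which breaks down H₂O₂. Then confirm the biology with hand counts. Two hours of 0.2 mM H₂O₂ should raise the number in fed cells, and catalase should remove the boost that propyl gallate gives to starved ones.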